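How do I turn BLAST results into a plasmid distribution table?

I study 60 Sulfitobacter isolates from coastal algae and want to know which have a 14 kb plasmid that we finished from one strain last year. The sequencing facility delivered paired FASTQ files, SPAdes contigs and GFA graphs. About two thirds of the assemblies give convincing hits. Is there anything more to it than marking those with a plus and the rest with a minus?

Best answer: The minuses have to come from the FASTQ files. A plasmid can be fully represented in the reads and still be wholly missing from a SPAdes assembly. Searching the GFA does not protect you, since it has been through the same simplification as the contigs. Removal of sequence with unusual coverage is a suspected reason, though unproven. What is known comes mainly from E. coli, so you will only learn the extent in your genus by checking.

For every isolate without a hit, append your plasmid to its contigs and align the trimmed reads with a mapper such as BWA. Including the contigs lets you see which reads fit equally well elsewhere. Get per-base depths, including zeros, and derive two numbers:

Breadth = plasmid bases covered / total plasmid bases

Relative depth = median depth on the plasmid / median depth on the chromosome

Your finished strain, any other verified carriers and some negative controls will show where to draw the lines. Watch for reads being divided between duplicate plasmid copies in the carriers' references.

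Award a plus when breadth approaches one and relative depth is in the carrier range. A pile of reads over just a transposon earns no plus. Thin coverage gets a question mark, because both stray DNA and a rare carrying subpopulation can produce it.

Next, run `spades.py --plasmid` and BLAST the output, above all for new positives or isolates that might hold a divergent relative. You can also vary the k-mers or assembler. This mode misses plasmids at chromosome-like depth, so it cannot confirm a minus. Take remaining question marks to PCR, using the extracts the facility sequenced.

In the legend, define minus as "not detected in the reads" at adequate depth, which leaves open loss in culture, extraction or library construction. If you skip this work, write "not detected in the assembly" and present two thirds as a lower bound.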